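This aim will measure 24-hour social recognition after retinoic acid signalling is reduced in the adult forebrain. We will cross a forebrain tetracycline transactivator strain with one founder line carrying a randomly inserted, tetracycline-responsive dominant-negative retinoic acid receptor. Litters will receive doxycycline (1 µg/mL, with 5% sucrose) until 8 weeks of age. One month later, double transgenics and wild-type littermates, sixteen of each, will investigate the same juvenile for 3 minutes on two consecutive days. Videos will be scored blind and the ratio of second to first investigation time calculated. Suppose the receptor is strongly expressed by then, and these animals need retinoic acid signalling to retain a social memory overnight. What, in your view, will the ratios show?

Let's put the two groups side by side and ask what differs besides retinoic acid signalling. Both get doxycycline and sucrose, and both have a month without them, so that history is shared. Only the double transgenics carry the transactivator and the two insertions, and those don't cancel against wild types. The transactivator can affect forebrain structure and behaviour on some backgrounds, and a single founder line could carry a disrupted gene.

How much would that matter to our prediction? We are supposing that the receptor is strongly expressed and that the signalling is needed for overnight memory, so we already expect a deficit. Any extra impairment would push the same way. To erase the difference, the transgenes would have to rescue memory, which is very unlikely. The concern bears on attributing the deficit afterwards, and single transgenics plus double transgenics kept on doxycycline would address that.

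Next we check the ratio itself. Dividing by the first day's time cancels a stable difference in sociability, provided the animals investigate enough to leave room for a decline. The mutants would have to be nearly indifferent to the juvenile for that to fail, and nothing here suggests they are. The raw first-day times will show it. The juvenile's extra day of age and experience applies equally to both groups.

So we expect the wild types to recognise the juvenile and investigate it less on day two, giving ratios clearly below one, perhaps 0.5 to 0.7 as a rough estimate. That assumes the usual group housing, since prolonged isolation weakens overnight social memory in mice. The double transgenics should investigate about as much as they did the first time, giving higher ratios, near one, consistent with impaired 24-hour social recognition.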